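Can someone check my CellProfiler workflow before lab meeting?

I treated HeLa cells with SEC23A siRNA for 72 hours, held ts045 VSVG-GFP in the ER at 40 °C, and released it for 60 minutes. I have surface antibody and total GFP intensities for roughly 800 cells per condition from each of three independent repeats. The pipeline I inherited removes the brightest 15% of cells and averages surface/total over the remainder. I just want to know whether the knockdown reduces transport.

Best answer: You could wrongly conclude that it barely does. Expect roughly 10% inhibition in modest expressers, where SEC23B probably compensates, and nearer 30% in the bright cells you discard, though these figures are tentative. Restore healthy, unsaturated bright cells. Split each repeat into low, medium and high GFP classes using boundaries fixed on its control, perhaps with the top fifth as high. Using background-corrected surface/total, report 100 × (1 − knockdown median/control median) for each class, with high as your main comparison. Averaging the classes would dilute the defect again. Plot transport against GFP to check the pattern.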